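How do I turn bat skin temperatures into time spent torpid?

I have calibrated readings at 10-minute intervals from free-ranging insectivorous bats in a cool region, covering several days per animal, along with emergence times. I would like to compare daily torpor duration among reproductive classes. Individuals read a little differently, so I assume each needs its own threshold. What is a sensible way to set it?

Pool every valid reading from a bat, find the 80th percentile, and subtract 3°C. Score runs of at least two readings below that value as torpor. Sum them from final roost return to next emergence, using midnight to midnight if the bat stays home, and discard days with over an hour missing.

The familiar references, the mode and the pre-emergence reading, are risky in cool regions. Skin can remain cold for days and still be cold at departure. Both references then give thresholds that miss torpor, especially in early-spring and post-lactating females.

Above all, plot each percentile on its trace and confirm that it sits among truly warm values. That requires more than roughly a fifth of the record to be warm. Thresholds in the twenties, or prolonged cold periods classed as normal, signal failure. Report those animals' durations as lower bounds.

This is a rule of thumb without physiological validation. See whether your class differences survive a higher percentile, different margins and removal of the doubtful bats, and whether daily minimum temperatures agree.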